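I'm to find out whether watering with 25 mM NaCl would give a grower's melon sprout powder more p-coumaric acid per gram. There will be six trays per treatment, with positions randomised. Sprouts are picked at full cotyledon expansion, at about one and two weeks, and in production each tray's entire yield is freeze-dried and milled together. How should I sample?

Uneven lighting is the obvious worry, but randomisation covers that.

What gives me pause is having one number for two groups. A change in one can be buried by the other, which misleads anyone asking how either responds. Drugs meant to block DNA uptake by rare cells can even raise total uptake, probably by making the other cells leak. Likewise, early and late sprouts can differ in composition and salt response, and salt can shift their proportions.

But the grower's product is the whole mixture. If late sprouts dilute a gain, or create one by becoming more numerous, the powder really does change accordingly.

So I'll pool each tray's picks as production does, mix thoroughly, extract about 0.1 g, and compare treatments with trays as replicates.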